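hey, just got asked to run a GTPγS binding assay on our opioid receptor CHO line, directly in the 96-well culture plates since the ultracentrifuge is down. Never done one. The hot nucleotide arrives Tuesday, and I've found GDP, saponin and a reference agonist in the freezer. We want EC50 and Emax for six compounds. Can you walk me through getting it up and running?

You can do this in saponin-permeabilized cells. Run the reference agonist first, using these starting conditions.

- Seed about 40,000 cells per well the day before, ideally on poly-D-lysine.
- Make buffer with 20 mM HEPES at pH 7.4, 100 mM NaCl, 5 mM MgCl2 and 1 mM EDTA.
- Rinse, permeabilize for five minutes with about 50 µg/mL saponin, and remove it. Check a spare well with trypan blue.
- Preincubate with GDP and agonist for 15 minutes, then add 0.1 nM [35S]GTPγS for 60 minutes at 30 °C in 100 µL total. Include basal wells and 10 µM unlabeled GTPγS for nonspecific binding.
- Wash gently three times with ice-cold buffer, dissolve in 1% SDS and count in scintillant.

On the pilot plate, cross 1, 10, 30 and 100 µM GDP with 20, 50 and 100 µg/mL saponin. Aim for about twofold stimulation or better, blocked by naloxone. Then run ten-point curves in triplicate on three days, fitting EC50 and expressing Emax relative to the reference on each plate.

Before Tuesday, get unlabeled GTPγS and confirm your sulfur-35 authorization and waste arrangements. Aliquot the label on arrival and freeze it.

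If cells detach or the window stays poor, use crude membranes and filtration. They pellet adequately at 20,000 g for 30 minutes in a refrigerated centrifuge.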